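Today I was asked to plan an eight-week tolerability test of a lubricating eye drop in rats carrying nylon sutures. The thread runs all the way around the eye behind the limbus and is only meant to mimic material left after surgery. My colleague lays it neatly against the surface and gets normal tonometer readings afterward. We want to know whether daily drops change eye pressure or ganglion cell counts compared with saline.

An encircling thread that merely lies flat can roughly double a rat's eye pressure within three to five weeks, even in an adult. Our reason for placing it makes no difference. I could blame the drops for a late rise, or miss a real effect among hypertensive saline controls.

I therefore want every loop tied very loosely, with gaps I can see above the conjunctiva once the knot is finished. Any flat loop gets replaced, however easily forceps pass beneath it.

The evidence is sparse and gives no safe gap size. Before dosing, I will photograph a few untreated, sutured eyes, monitor them for five weeks or more, and match the ones that hold their baseline.

Then I will take awake pressures in both groups every week at the same time. My advance rule for saline eyes is at least 80% of readings below 20 mmHg, provided our baselines fit. I will examine trends, allow spare rats and report failures. I will compare pressures before any exclusions, because discarding high treated eyes could conceal harm from the drops.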